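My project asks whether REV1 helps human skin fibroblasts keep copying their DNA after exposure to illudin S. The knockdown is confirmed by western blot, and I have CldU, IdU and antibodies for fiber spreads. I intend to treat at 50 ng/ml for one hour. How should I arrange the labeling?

Most people would add IdU straight after treatment to keep the tracks together. That can hide a defect, because illudin S's effect on replication grows for hours after removal.

Instead, pulse CldU for 30 minutes, wash, treat, wash again, and leave the cells in drug-free, label-free medium for about three hours before a 30-minute IdU pulse. The wait matters more than having touching tracks, so score the colors separately and divide median IdU length by median CldU length. The interval is provisional, so check zero, one and three hours with a known tolerance-deficient control.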